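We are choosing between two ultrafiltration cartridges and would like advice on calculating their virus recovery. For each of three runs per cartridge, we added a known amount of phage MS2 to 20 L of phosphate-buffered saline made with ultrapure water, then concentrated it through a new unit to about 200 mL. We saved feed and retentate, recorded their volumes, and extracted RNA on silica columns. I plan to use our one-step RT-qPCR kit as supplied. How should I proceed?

Use the kit as supplied. Extra measures become useful when large volumes of environmental or tap water are concentrated, because humic substances accumulate along with the virus and can survive column cleanup. BSA alone may then do little for an RNA target, and T4 gene 32 protein at 25 ng/µL is worth including. Your feed was saline made with ultrapure water, and the cartridges were new, so there was no source of humic material to concentrate.

1. Confirm that you extracted equal volumes of feed and retentate and eluted them in equal volumes. If you did not, correct for the difference later.
2. Prepare a tenfold series of MS2 RNA standards spanning both the feed and the retentate, which could be about a hundred times stronger.
3. Run standards, extracts, an extraction blank, and no-template controls in triplicate with the same master mix. Keep each run's feed and retentate on one plate.
4. Include the ordinary check for extraction reagent carryover by running a tenfold dilution of each extract. It should appear about 3.3 cycles later. A much smaller gap is a reason to clean that extract again.
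5. Check that the blanks are negative and efficiency is about 90–110%, then convert Ct values to copies per milliliter of the original liquid.
6. Calculate percent recovery as 100 × (retentate concentration × retentate volume)/(feed concentration × feed volume). Use the measured feed concentration.
7. Report all three recoveries and their mean for each cartridge. With so few runs, treat a difference smaller than the run-to-run spread as unresolved.

These figures describe recovery from clean buffer. If you later move to field water, compare spiked extracts with spiked clean water, with and without the proteins, since support for the additives is slim and not all labs see a benefit.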